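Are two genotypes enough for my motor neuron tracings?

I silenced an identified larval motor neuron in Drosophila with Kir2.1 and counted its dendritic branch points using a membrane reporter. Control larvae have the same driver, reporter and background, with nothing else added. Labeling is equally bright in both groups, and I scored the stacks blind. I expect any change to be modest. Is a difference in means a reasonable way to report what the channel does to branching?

Yes. Subtract the control mean from the Kir2.1 mean and report a confidence interval, counting each larva once.

A third genotype becomes important when tetanus toxin is judged solely against its inactivated form, IMPTNT-V. That form may nudge branching itself and so conceal a modest effect, which is why one adds animals expressing only the reporter. You used a potassium channel, and your controls express no effector of any kind. There is no inactivated toxin to move your reference point, so your two groups answer the question.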